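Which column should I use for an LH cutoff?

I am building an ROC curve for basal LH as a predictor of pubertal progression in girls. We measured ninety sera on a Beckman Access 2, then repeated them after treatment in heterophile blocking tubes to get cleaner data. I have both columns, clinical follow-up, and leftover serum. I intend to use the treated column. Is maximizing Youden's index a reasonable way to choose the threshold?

Start with the untreated column, which matters more than your threshold rule. On this assay, blocking leaves most samples nearly unchanged but can falsely multiply a sizable minority by anything from two to forty. Girls who never progressed could leap to the top of your ranking, and no common correction factor would restore the order.

Calculate treated/untreated for every girl, plot the ratios logarithmically, and count doublings and halvings. Flag changes beyond 2.8 × your replicate CV. A nonsignificant Wilcoxon test would not clear the column.

Next, measure both versions on a Roche Cobas, including several interference-free controls on each instrument. Allow for the platform bias seen in untreated pairs. Beckman-only increases point to the tubes, whereas decreases into agreement suggest that the original had interference. Investigate discordant untreated pairs regardless of blocking.

Then maximize sensitivity + specificity − 1 using untreated Beckman values, with and without the suspect samples. Evidence on how often these jumps occur is limited, so report your own frequency.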